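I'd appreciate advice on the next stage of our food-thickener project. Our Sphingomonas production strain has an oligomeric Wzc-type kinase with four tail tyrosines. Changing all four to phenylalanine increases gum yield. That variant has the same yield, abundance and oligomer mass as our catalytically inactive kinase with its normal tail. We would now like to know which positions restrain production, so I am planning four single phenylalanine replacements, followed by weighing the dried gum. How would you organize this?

Go ahead with the single replacements. Phenylalanine causes trouble when tail hydroxyls help bind subunits together, because their removal can loosen the complex just as phosphorylation would. The sign of that is disagreement between the tail mutant and an inactive kinase that retains its tyrosines. Yours agree in both yield and assembly, so the substitution is a reasonable stand-in for an unphosphorylated site.

Introduce each change at the native locus. Grow independent cultures of the four new strains beside the parent and the quadruple mutant, and harvest at the same growth stage. Remove cells, precipitate and dry the gum identically, and normalize its weight to biomass. Include your usual blot for kinase abundance.

Express each effect as (single mutant − parent) / (quadruple mutant − parent). A value near one means that losing that site alone reproduces the full increase. Intermediate values suggest shared control, and they need not sum to one. If all are near zero, the sites may be redundant, so move on to pairs and triples.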